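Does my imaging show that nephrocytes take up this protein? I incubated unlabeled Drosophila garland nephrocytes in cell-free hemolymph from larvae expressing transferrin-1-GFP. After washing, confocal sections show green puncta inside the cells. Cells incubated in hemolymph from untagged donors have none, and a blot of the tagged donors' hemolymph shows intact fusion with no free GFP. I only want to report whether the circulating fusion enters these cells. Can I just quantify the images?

Yes, quantify the images. Acquire stacks with identical, unsaturated settings, outline each cell's interior using a separate channel, and subtract the background measured with untagged hemolymph. Average by animal and repeat with independent hemolymph collections. Include an incubation on ice to estimate surface binding, since nephrocytes have deep membrane infoldings that can look internal.

GFP becomes a poor guide when a few tags stand for a huge load. A ferritin cage can hold thousands of iron atoms, so a tissue might get plenty of iron from too few cages to see. The tag might also hinder their uptake. A dark tissue would then call for testing whether the carrier rescues iron-starved cells.

Your carrier is fly transferrin, with about one tag per iron atom, and you can already see it. Neither reason for a false negative affects your conclusion. If the internal signal exceeds both controls, report that nephrocytes internalize the fusion. Keep the claim about the protein, as you intended, because brightness does not tell you how much usable iron was released.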